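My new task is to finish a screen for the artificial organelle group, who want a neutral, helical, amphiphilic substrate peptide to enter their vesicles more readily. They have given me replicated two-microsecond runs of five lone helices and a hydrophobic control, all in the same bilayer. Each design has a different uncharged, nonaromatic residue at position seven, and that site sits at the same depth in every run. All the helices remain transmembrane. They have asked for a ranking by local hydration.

The main job is to count water beads within 2.5 nm of each helix laterally and 2.0 nm of the bilayer center vertically, average over frames, and subtract the control. The design with the most extra water goes on top. Position seven is off center, so I will also view the two leaflets separately.

Is there any reason to distrust that order? There would be if the residue moved up and down the helix. Polar groups near the midplane make crossing easier by depleting lipid tails without wetting the core, and I would then have to rank mainly by central tail counts. But this site stays at one depth throughout, and only its chemistry changes. Hydration is the appropriate measure, and I will deliver what they requested.

I will attach replica errors and mark designs as tied where I cannot tell them apart. My note will mention that such shortcuts have worked unevenly in different labs, and ask the group to confirm the leading designs with free-energy calculations on their substrate.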